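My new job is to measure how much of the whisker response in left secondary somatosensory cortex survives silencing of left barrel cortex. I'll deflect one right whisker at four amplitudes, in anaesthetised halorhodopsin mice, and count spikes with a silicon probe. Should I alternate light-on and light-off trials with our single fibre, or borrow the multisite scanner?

I'm disabling one part, and could blame the wrong loss if it has two roles. That happens with the regulator YAP, where a mutation aimed at one binding partner also weakens another's association.

In detection tasks, unilateral silencing can similarly alter choice along with sensation, favouring "no" contralaterally and "yes" ipsilaterally, probably through lopsided competition. Labs disagree, so in a behavioural study I'd check with bilateral silencing.

But a reporting bias needs an animal that reports. Mine will be anaesthetised, and the spikes left after silencing this one side are exactly what I'm asked for.

The single fibre will do. I'll interleave light-on and light-off trials at each amplitude, subtract baseline firing, and calculate the surviving fraction.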